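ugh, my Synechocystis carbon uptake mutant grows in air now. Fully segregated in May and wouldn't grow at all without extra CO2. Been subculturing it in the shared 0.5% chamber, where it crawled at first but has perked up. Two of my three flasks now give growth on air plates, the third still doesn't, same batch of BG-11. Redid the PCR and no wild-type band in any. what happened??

Most likely you've selected suppressors. Crawling at 0.5% CO2 gave any cell with better carbon uptake a big advantage, and your PCR wouldn't see a change elsewhere.

- For suppressors, sequence an air-growing colony from each flask alongside the May stock. Look at remaining uptake systems and regulators such as ccmR (ndhR).
- Contamination is less likely, but another mutant from that chamber could also lack the wild-type band. Check by microscopy and PCR for your specific cassette junctions.

Freeze all three cultures now in 5 to 8% DMSO, since the suppressors could be interesting. Restart from frozen May stock, or single colonies from flask three, at 3 to 5% CO2 in modest light. Keep passages few and spot on air plates before each experiment. If neither source stays CO2 dependent, remake the mutant.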